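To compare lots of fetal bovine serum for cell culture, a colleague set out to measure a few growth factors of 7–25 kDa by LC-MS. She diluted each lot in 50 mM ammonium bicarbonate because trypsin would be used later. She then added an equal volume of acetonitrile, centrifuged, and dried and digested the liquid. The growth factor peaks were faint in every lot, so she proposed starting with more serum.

Dilute the serum in pure water and raise the acetonitrile to 60%, saving the bicarbonate for the dried extract. The solvent volume is the aqueous volume × f/(1 − f), where f is the final fraction. Thus, 200 µL of serum plus 200 µL of water needs 600 µL. Mix, sonicate in a 20 °C bath for 10 minutes, centrifuge for 10 minutes at 12,000 × g, and dry the supernatant under vacuum.

Scaling up the original mixture would preserve its weaknesses. At 50%, the abundant proteins have only begun to precipitate, while buffer salts can push small proteins into the pellet early. Water leaves room to remove the former and keep the latter.

Bicarbonate is suspect by analogy with phosphate rather than from direct evidence, and these bovine targets need their own checks. Run 45–70% solvent in steps of five, following both fractions by gel and target immunoblots. Adopt the lowest setting that separates albumin from the growth factors. Before ranking lots, estimate each factor's recovery by comparing intact spikes added before and after precipitation.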